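On galactose plates, yeast overexpressing a potent enzyme can fail to grow even when its active site is mutated. Catalysis seems irrelevant, but the mutant probably keeps slight activity, magnified by abundance. An effect that survives a disabling change may still depend on whatever was disabled.

**Exercise**

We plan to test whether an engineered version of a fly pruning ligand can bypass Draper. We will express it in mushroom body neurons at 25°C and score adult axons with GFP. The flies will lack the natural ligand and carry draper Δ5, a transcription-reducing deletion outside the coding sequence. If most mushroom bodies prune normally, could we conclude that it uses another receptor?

**Solution**

Δ5 corresponds to the mutated enzyme, and successful pruning to the surviving growth effect. Here the remainder is a reduced amount of protein, and it is known to matter. With the natural ligand, most Δ5 mushroom bodies prune normally, whereas a coding null disrupts pruning with complete penetrance. The engineered ligand could simply be using leftover Draper, so no bypass would have been shown.

Test a verified protein null before seeking another receptor. Use a lesion that disrupts every isoform, and confirm protein loss in pupal brains. Compare null, Δ5 and normal draper backgrounds, each with and without the engineered ligand. Only pruning restored in the verified null would support a route independent of Draper.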